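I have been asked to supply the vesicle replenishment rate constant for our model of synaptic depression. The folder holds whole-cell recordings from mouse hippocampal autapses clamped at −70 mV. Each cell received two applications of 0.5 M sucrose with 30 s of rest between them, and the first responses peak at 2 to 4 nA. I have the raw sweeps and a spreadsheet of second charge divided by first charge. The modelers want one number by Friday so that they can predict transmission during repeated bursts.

With single-exponential recovery, k = −ln(1 − f)/t, where f is the fraction refilled. But the spreadsheet ratio may not be f. Sucrose can itself raise access resistance, perhaps twofold by the second application. More driving force is then lost across the pipette, and the second response shrinks.

Would that matter? With complete refilling, the peak ratio is about 1/(1 + I × ΔR/V), where I is the first peak, ΔR is the rise in uncompensated resistance, and V is the nominal driving force. At 3 nA and 70 mV, an extra 8 MΩ gives 0.74. Charge usually suffers less, but I could still assign a slow rate to a pool that had already refilled. Evidence for the doubling is thin, so I need our own values.

First, I will look for a test step just before each application, ideally −5 mV about 100 ms ahead, and divide its size by the peak capacitive current. Readings from the start and end of the recording could miss a reversible rise. If the steps are missing, we need new recordings, with compensation where stable.

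Next, I will fix exclusion limits before examining recovery, then tabulate both resistances and their ratio.

Then I will calculate I × R for each response, using uncompensated resistance. Where this is an appreciable fraction of V, I will correct every point as I/(1 − I × R/V), using magnitudes, before subtracting the steady state and integrating. This is a sensitivity analysis, since it assumes a linear conductance and ignores dendritic errors and resistance changes during the application.

Finally, I will plot recovery against I × ΔR. If it falls, I will test whether partial block with a slowly dissociating antagonist raises the ratio.

The modelers will get relative recovery at 30 s, both raw and corrected. I will offer a provisional k only if it changes little on correction and we can establish complete depletion without lingering desensitization.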